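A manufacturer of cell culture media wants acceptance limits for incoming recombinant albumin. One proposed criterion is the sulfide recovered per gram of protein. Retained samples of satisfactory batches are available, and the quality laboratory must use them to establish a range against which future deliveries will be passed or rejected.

Useful limits depend on reproducible release, which alkali achieves without a reductant. Adding ascorbate in NaOH at 80 °C markedly depresses recovery, so the limits would describe a suppressed reaction. Treat every batch (0.5 mg in 50 µL) with only 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Substituting NaOH widens the scatter. Next, agitate in closed tubes at 95 °C for a full 45 minutes to reach the plateau. Quantify the washed pellets by methylene blue, and specify the range as alkali-labile sulfur.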